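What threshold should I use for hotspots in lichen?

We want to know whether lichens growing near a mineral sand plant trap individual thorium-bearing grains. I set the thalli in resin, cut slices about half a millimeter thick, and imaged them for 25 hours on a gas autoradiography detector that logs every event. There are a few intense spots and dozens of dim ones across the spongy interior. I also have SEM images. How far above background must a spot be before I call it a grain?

No threshold will do that job, because dim grains and false spots overlap in brightness. The useful question is whether a spot counted at the same rate all day.

Spongy tissue can leave air pockets at the cut face. In slices over about 100 µm thick, these can register as weak hotspots without any radioactivity, probably because charge accumulates and discharges. Their spectra are not reliably distinctive, and repositioning the slice just carries them along.

Start by exporting the event times for every spot, intense or dim. Split your run into 25 one-hour bins, discarding nothing from the beginning, and graph each hour's share of that spot's counts.

Natural thorium is long-lived, so a grain should give a level trace. Suspect an air pocket if the trace builds for roughly 4–10 hours before flattening, and dust or electronics if it starts strong and dwindles. Artifacts may also jump around. The timings rest on limited experience, so run a nonradioactive porous slice of equal thickness to see how your detector behaves.

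Dim spots wobble by chance, so compute χ² = Σ(n − m)²/m, with n the raw count per bin and m the average. Combine neighboring bins until m is above five, then consult a chi-square table with degrees of freedom equal to bins minus one. Leave sparse traces undecided even if they look level.

Next, align the map with your SEM images. A building trace over a cavity is strong evidence of an artifact. Map the elements at level spots, bearing in mind that a real grain may be too small for the mapping to detect. For stubborn cases, thin the slice below 100 µm, blow it clean, and image it again, accepting that some grains will be lost.

Finally, publish the slice thickness with three tallies: steady sources, probable artifacts, and unresolved spots. Alpha counting will miss grains buried well below the surface.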